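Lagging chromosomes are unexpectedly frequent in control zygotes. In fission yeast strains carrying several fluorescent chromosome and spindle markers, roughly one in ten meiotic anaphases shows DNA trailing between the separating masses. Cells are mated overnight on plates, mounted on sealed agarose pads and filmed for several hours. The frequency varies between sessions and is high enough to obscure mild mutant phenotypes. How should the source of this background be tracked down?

The likeliest sources are the imaging conditions and the markers themselves, and variation between sessions points first to imaging. Start by fixing unfilmed zygotes straight from the mating plate, using both marked and unmarked strains, and staining with DAPI. Score about 200 anaphases each, blind, keeping meiosis I and II separate.

1. If both are clean, suspect light or mounting. Compare filmed fields with unilluminated fields on the same pad. For light damage, reduce blue excitation, slices and frame rate. If both fields are affected, suspect hypoxia, compression or drying, and use fewer cells, fresh pads or a lectin-coated dish.
2. If only the marked strain lags, remove markers one at a time. Tagged tubulin, histones and kinetochore proteins, and operator arrays, are the usual offenders. Lower their expression or supply them from one parent, and backcross.
3. If both lag, check mating conditions and background. Use freshly revived stocks, one batch of plates and a fixed mating time at 25 to 28°C.

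Existing movies offer a free clue: lagging that rises with time on the pad implicates filming or mounting. Also check the scoring, because trailing rDNA on chromosome III arms can resemble a laggard, whereas a true laggard has a centromere left behind.

Once the background is down, log the stage temperature and film controls alongside mutants in every session.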